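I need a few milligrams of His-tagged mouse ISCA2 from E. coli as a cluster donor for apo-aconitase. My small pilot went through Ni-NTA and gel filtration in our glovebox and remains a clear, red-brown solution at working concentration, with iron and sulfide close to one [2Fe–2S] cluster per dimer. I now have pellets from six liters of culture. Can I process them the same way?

**Best answer:** Yes. A glovebox becomes a liability when a protein precipitates there, as His-tagged mouse ISCA1 can despite keeping a transferable cluster in air. You have ISCA2, and your pilot is soluble and loaded, so purify and assay anaerobically.

For an untested carrier, you would try both atmospheres and compare spectra first, since air can alter a cluster without removing it. Matching spectra let you choose by soluble cluster yield, differing spectra favor the glovebox, and success only in air calls for an independent check of cluster type. Results vary between labs, so recheck solubility and loading after scaling up.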